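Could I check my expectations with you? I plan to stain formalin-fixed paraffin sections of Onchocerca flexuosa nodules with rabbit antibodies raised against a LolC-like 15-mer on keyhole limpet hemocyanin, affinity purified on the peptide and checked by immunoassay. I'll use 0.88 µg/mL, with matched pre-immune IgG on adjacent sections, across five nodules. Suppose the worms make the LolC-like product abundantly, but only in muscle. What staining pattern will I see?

At 0.88 µg/mL, IgG is about 6 nM, so a 100 µL drop holds roughly 0.6 pmol. For comparison, a square millimetre of muscle in a 5 µm section, containing a generous 10 µM of target, holds about 0.05 pmol. Antibody is therefore unlikely to run out, and an ordinary incubation of an hour or more should give useful binding at nanomolar affinity.

Antibodies against hemocyanin deserve thought because they can recognize helminth glycans, and pre-immune IgG would not reveal them. However, peptide affinity purification selects against them. Even an assumed 1% carryover would give only 60 pM, with just a fraction of that recognizing worm material. To rival an abundant target seen by roughly a hundredfold more antibody, the purification would have to have largely failed, which nothing here suggests.

Formalin could also mask the epitope, since a peptide immunoassay does not test fixed protein. Masking would need to be nearly complete to hide an abundant product from a polyclonal antibody, and with routine antigen retrieval it is more likely to affect intensity than location.

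The expected pattern is staining confined to worm muscle, with the matched pre-immune sections essentially blank. It should follow the longitudinal body-wall muscle beneath the cuticle and hypodermis, interrupted at the chords, and include uterine or other visceral muscle if those also make the product. Cuticle, hypodermis, gut epithelium, germ cells and host tissue should remain at background. The pattern should recur across the five nodules wherever intact muscle is sectioned.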